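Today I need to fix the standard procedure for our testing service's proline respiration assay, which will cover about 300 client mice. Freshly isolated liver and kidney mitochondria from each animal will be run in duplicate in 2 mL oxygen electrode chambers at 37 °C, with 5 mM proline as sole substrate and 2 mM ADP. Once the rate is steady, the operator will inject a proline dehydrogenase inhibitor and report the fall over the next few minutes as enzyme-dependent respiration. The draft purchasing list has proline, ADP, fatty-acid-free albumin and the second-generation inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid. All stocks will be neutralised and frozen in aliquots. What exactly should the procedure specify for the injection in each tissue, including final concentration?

The reported fall equals enzyme-dependent respiration only if inhibition is fast and nearly complete in intact mitochondria already oxidising 5 mM proline. The label "second-generation" establishes neither. The listed compound is a competitive proline analogue that must reach the matrix and outcompete substrate, and any shortfall would be misreported as enzyme-independent respiration in all 300 animals.

It is also a lactone. Neutralising a concentrated acid stock with strong base risks opening the ring, and freezing will not reverse that. The extent is uncertain, but it is an unattractive liability for a service reagent. S-tetrahydro-2-furoic acid occupies the same site and has a stable ether ring. N-propargylglycine would avoid reversible competition, but its inactivation is time-dependent and slowed by substrate, which suits a reading within minutes poorly.

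The dose must allow for competition. Taking illustrative values of 2 mM for the proline Km and 0.5 mM for the inhibitor constant, 1 mM inhibitor removes only about 35% of activity, whereas 10 mM removes about 85%. That argues for a high concentration and against calling the remainder enzyme-independent. Liver and kidney use the same enzyme, so nothing justifies separate doses.

The remaining concerns are small. Neutralisation prevents a pH artefact, a 1% injection barely dilutes the chamber, and 2 mM ADP should outlast the measurement.

Replace the listed inhibitor with S-(−)-tetrahydro-2-furoic acid. For both tissues, inject 20 µL of neutralised 1 M stock into 2 mL, giving 10 mM final, and read the rate two to four minutes later. Report the fall as inhibitor-sensitive respiration, since incomplete inhibition remains a risk. I am reasonably confident this is the more dependable reagent.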